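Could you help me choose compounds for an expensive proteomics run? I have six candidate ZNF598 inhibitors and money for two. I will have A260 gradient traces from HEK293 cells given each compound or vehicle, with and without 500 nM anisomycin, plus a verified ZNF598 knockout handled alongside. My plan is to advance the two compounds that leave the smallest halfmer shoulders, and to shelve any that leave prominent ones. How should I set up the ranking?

That rule could shelve your best compound. Human cells given anisomycin can keep their halfmers even with no ZNF598. What the loss can suppress is the movement of material from polysomes into both 60S and 80S, so base the shortlist on that.

1. Integrate polysomes, 80S and 60S on every trace, and list halfmers separately.
2. For each signal, calculate Δ as the anisomycin value minus the matching value without anisomycin.
3. Keep the signals whose Δ clearly separates vehicle-treated wild type from knockout across replicates. Look for a smaller polysome fall and smaller 60S and 80S rises in the knockout, without requiring them to reach zero.
4. Try averaging 100 × (Δwild type − Δcompound)/(Δwild type − Δknockout) over those signals. Wild type scores 0 and knockout 100. This score is unvalidated, so don't read it as percent inhibition.
5. Repeat the leading compounds in the knockout. An effect that disappears requires ZNF598, although the compound could act upstream on ribosome traffic.

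Advance the two that most reproducibly approach the knockout's response and pass step 5, even if their halfmers remain.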